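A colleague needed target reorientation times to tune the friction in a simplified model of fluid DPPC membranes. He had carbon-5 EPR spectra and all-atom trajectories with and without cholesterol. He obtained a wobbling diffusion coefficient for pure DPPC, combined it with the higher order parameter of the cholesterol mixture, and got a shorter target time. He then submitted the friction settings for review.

Reusing one diffusion coefficient in a cone model is routine, but it builds in that speed-up. Cholesterol can also slow diffusion, leaving the strongly ordered upper chain's time almost unchanged. Substituting the probe's roughly doubled time would distort the friction the other way.

Recalculate both targets from unlabelled lipids. Autocorrelate the normal to the sn-2 carbon-5 methylene plane using P2, then fit S² + a exp(−t/τ1) + b exp(−t/τ2), with a + b = 1 − S². Tune confinement to S and friction to (aτ1 + bτ2)/(a + b). Because agreement across laboratories is incomplete, verify the targets through NMR relaxation.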